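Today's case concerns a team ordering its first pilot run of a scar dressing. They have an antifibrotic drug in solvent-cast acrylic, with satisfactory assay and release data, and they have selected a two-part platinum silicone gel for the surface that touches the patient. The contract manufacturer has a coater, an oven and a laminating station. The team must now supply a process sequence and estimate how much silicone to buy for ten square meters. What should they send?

Specify that the silicone goes onto the dried acrylic as a liquid and is cured there. Making two finished webs and joining them looks attractive because it spares the drug some heat and keeps inhibitors from the catalyst. But cured gel seems to let go of acrylic much as it lets go of skin, so the patient can be left wearing it.

The sequence is therefore to dry a uniform matrix to less than 1% solvent, cool it, coat the 1:1 mixture, cure, apply the liner and cut. Begin with ten minutes at 100 °C or twenty at 80 °C for the cure.

Now we can work out the order. Reliable curing needs enough thickness as well as a dry base, and 10 mg/cm² sits on the edge. Budget for 15–20. Ten square meters is 100,000 cm², which makes 1.5–2 kg of mixed silicone before waste.

Have them make a bench sheet first, because drugs differ in heat tolerance and some poison platinum. It should peel without residue and pass content and release tests. Use on wounds also requires validated sterilization and safety testing.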